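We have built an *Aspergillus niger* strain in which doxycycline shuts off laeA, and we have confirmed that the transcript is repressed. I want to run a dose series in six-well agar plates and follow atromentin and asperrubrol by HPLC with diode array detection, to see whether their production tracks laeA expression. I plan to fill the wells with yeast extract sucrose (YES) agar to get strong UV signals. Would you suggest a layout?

Build the series on Czapek yeast autolysate (CYA) agar. Both compounds rely on LaeA there, whereas on YES the fungus makes them even with the gene deleted. Your peaks could thus survive complete repression, and you would wrongly conclude that LaeA is irrelevant.

First make sure that untreated CYA cultures give measurable peaks. If they are faint, concentrate the extract and keep the medium. Then prepare three wells per dose, including zero, and treat the unmodified parent alike to control for doxycycline itself. After a week at 25 °C away from light, extract three plugs per well using ethyl acetate, dichloromethane and methanol. Dry, reconstitute in methanol, and plot peak area against laeA transcript measured on the same agar. Note the pH as well, because reduced acid production may affect the compounds indirectly.

This medium effect is known from only one lineage, so include YES wells at zero and maximum dose to check yours. Peaks that fade on CYA but survive equal repression on YES indicate a requirement that YES bypasses.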